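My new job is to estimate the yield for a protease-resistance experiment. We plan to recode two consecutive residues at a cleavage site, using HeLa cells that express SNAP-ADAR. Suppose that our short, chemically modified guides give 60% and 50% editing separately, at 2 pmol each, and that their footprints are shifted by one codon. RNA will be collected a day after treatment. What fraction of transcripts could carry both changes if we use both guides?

I notice that the two footprints can't both be filled at once, and I'm tempted to divide the transcripts between them. But that would confuse who is present now with who has ever called. When a brief encounter leaves a permanent record, one molecule can collect records from several visitors that never meet.

The record here is an edited adenosine. The guides probably come off again, and I have no reason to treat their chemical durability as a measure of time spent bound. If I assigned each transcript to one guide for life, I would predict almost no double editing. We might then commission a dual-site guide that we never needed.

My working forecast is that both yields stay near 60% and 50%, though it rests on little direct evidence. That would give 30% doubly edited transcripts if the events are independent. The bulk yields alone would allow anything from 10% to 50%.

I'll keep the two guides and deliver them in a single transfection mix, at 2 pmol each. For comparison, each will also go in with a distant guide that recruits the enzyme, keeping the total at 4 pmol. I'll sequester leftover guides with complementary DNA before reverse transcription, and sequence individual amplicons to count the molecules carrying both edits.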